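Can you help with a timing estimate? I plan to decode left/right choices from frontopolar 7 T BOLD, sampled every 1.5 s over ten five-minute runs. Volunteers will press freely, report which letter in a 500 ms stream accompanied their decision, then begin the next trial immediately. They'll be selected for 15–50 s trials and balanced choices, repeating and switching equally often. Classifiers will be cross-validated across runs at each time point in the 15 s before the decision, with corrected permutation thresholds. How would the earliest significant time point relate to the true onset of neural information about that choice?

Let's start with what the classifier sees: blood oxygenation, which begins changing roughly one to two seconds after neural activity and peaks after about five. We then need enough signal to cross a corrected threshold with roughly 100 trials per person. Both steps delay detection.

What could we see if there were no advance information? With no rest between trials, the previous press's BOLD response can spill into our window. But decoding that press only predicts the next if the two are related. With balanced choices and equally frequent repeats and switches, even perfect knowledge of the last press gives 50% accuracy. Provided that balance holds within each volunteer's scanned trials, we would see chance performance. Longer sequence patterns could exist, but would need both to predict the choice and to leave a readable frontopolar trace, making them a much weaker candidate.

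Could we be misplacing time zero? Letter reports may be off by several hundred milliseconds, and sampling adds about a second of uncertainty. That matters close to the decision, but cannot move the movement response many seconds earlier, provided we avoid temporal smoothing.

So we should read the earliest significant point as a late estimate of onset, with neural information probably present at least a couple of seconds earlier, and often four to six or more. Significance at minus eight seconds would suggest information by roughly minus ten to minus fourteen. We cannot subtract a fixed lag to recover the exact onset, because a weak, gradually building bias could remain below threshold for longer.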